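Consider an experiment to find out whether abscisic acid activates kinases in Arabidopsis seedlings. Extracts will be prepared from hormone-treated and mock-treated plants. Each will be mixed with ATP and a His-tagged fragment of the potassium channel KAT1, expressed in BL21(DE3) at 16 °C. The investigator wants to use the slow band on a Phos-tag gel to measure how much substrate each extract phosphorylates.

This fragment gives a slow band before it meets any extract, at least partly because it already carries phosphate. It has no kinase domain, and bacterial kinases are only one candidate source, alongside attachment without a kinase. Crediting the entire band to the extract overstates net phosphorylation by the starting fraction.

First compare aliquots with and without alkaline phosphatase on a gel containing 50 µM Phos-tag acrylamide and 100 µM MnCl₂, checking loading on an ordinary gel. If the slow band yields to the fast form, treat the batch with phosphatase for 6 hours at 37 °C in 50 mM Tris-HCl, pH 8.5, with 1 mM MgCl₂. This increases the unphosphorylated form. Then remove the enzyme, for example by Ni-NTA repurification and dialysis.

Incubate 2 µg substrate with 30 µg extract protein and 50 µM ATP for 3 hours at room temperature. Treatment does not guarantee a clean start, so include time-zero and no-extract samples.

With one substrate batch, the hormone-to-mock ratio of slow bands can score the response, though it gives no absolute amount. For net phosphorylation, report each shifted fraction minus its time-zero value.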